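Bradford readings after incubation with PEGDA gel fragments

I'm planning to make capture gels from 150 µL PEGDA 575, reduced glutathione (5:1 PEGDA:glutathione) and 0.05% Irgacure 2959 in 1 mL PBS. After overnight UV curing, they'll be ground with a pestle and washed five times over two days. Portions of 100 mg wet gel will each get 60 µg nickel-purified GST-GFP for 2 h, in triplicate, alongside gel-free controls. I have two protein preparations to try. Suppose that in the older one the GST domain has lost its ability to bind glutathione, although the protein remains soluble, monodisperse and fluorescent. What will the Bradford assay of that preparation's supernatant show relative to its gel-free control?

Let's put the amounts side by side. We have roughly 290 µmol PEGDA and 60 µmol glutathione, so each portion carries at most about 5 µmol of ligand against 1 nmol of protein. Even if only a small fraction is accessible, active GST has sites available, but our older protein cannot use them.

Could it stick or become trapped anyway? Losing a convincing 20% would take 12 µg. Hydrated PEG adsorbs protein poorly, and this protein is soluble and monodisperse. The mesh is roughly 1–2 nm, against a fusion protein several nanometres across, and it is formed before the protein arrives, so trapping should be slight. Leftover acrylates could react with cysteines, but overnight curing should leave few, and that reaction is slow over two hours at neutral pH.

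The buffer is something that could run out. About 50 mM glutathione overwhelms the roughly 10 mM phosphate in PBS, and a still-acidic gel could bind or precipitate protein. However, five PBS washes of around 10 mL supply several times the base needed, and two days is ample for diffusion. We can check the last wash's pH.

Finally, liquid between the fragments dilutes the sample a little. Roughly 30 µL added to 500 µL would lower the reading by 6%, with more effect in smaller volumes.

We should therefore see a Bradford reading close to the gel-free control, with nearly all 60 µg remaining in solution and at most a small dip. Substantial depletion should occur only with a preparation whose GST still binds glutathione.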